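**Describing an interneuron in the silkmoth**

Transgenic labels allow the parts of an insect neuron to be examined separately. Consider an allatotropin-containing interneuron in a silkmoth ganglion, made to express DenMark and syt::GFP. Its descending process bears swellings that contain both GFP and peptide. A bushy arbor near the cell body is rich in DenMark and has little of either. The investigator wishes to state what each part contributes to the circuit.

The bushy arbor probably receives input, but these images cannot establish whether it also transmits. A neuron may store peptide in dense-core vesicles and a classical transmitter in small clear vesicles, often in different branches. Since syt::GFP can accompany mainly the peptide stores, its success in the swellings says little about its sensitivity to small synapses in the bush.

The remedy is to repeat the labeling with nsyb::GFP and compare it with peptide immunostaining in individually traced cells. DenMark together with punctate nsyb::GFP, in the absence of peptide, suggests mixed synaptic input and output. The presence of every marker suggests a mixed branch that also releases peptide. Peptide-rich swellings lacking DenMark suggest peptide output, often non-synaptic. DenMark alone supports an input assignment only after both vesicle reporters have been tried.

Serial-section immunogold electron microscopy provides confirmation when it shows clear-vesicle clusters or a dense bar across from a postsynaptic thickening. It is especially valuable in a new species, because the reporters' preferences have only been inferred in one class of fly neuron. Some peptidergic cells do appear well polarized.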